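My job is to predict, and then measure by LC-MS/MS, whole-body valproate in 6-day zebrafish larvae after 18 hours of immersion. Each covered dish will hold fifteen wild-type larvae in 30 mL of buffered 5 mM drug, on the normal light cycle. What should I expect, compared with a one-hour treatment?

Most people would worry about the larvae exhausting the bath, but a few microlitres of animal can't appreciably drain 30 mL.

What bothers me is extrapolating across seventeen unobserved hours. Rates of entry and removal can drift in anything alive, so a rising curve may bend back down. Resting yeast fed only labelled formate can lose label from their metabolites despite repeated feeding, probably because starvation releases old carbon.

My drug supply is just as dependable as their feed, and says just as little about what stays inside. If I predicted a climb toward 5 mM, I'd set my standards too high and mistake a real low value for failed extraction.

For valproate specifically, I should allow for about 125 µM at one hour and only 40 µM at 18, which is under 1% of the bath and roughly the five-minute level. Metabolism is one unproven explanation, and other groups' results are mixed. I'll therefore check all three times, adding 3 and 8 hours, with matrix standards reaching down to 5 µM in tissue. If levels fall, I'll assay the final bath and its pH, score larval health and look for metabolites.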